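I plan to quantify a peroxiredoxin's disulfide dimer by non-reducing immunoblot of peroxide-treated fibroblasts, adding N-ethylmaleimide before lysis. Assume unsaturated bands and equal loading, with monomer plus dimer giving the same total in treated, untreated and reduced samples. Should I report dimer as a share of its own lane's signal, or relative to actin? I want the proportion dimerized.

Disulfides forming during lysis would be the usual concern, but your thiol block covers that. More relevant is that one antibody must recognize several chemical states, and any state with an obstructed binding site gets undercounted. One antibody nearly stops staining the protease ADAM10 on dying T cells, probably because its site is pressed against the membrane. On blots, oxidized MITF can similarly sit undetected at monomer size until reduced, inflating apparent complex formation and calling for reduction after separation, on a diagonal gel.

Such hiding would leave the oxidized lane short of signal. Your totals match across treatments and after reduction, so the dimer accounts for what the monomer loses.

Take your first option and use ordinary densitometry. Subtract local background, divide dimer by monomer plus dimer in each lane, and average across independent cultures. An actin ratio would track relative dimer abundance without giving the proportion you want.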